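When assigning a purified protein's oligomeric state, it is natural to accept a size-exclusion chromatography (SEC) mass that matches both a whole number of subunits and the crystal structure. That match can be wrong. Unreduced FabG from E. coli DE3 elutes from Superdex 200 in PBS mainly like the crystallographic tetramer, yet it is mostly hexamer, so SEC reads about a third low. The hexamer may have a tetramer-like hydrodynamic radius, but that isn't established, and the peak could be an unresolved mixture.

The hexamer depends on a disulfide between subunits that requires the strain-specific Cys167. Adding DTT, or using the K12 variant with Arg167, gives a concentration-dependent dimer–tetramer equilibrium instead. Without reductant, the hexamer persists from tens of nanomolar to tens of micromolar, overnight after dilution, and through changes in pH and salt. The bond may form during purification, so don't assume that the hexamer exists in cells.

Such linkage is uncommon among small, soluble E. coli cytoplasmic proteins, but SEC also misleads without it. It reads the stable SodA dimer about a fifth low and merges the coexisting species of DeoC and NadK. It remains useful for purification and for reporting an apparent mass.

To assign the state, do the following.

1. Check your exact sequence for cysteines, and run 10 µg on SDS-PAGE with and without β-mercaptoethanol. If a higher band disappears on reduction, measure native masses with and without DTT, or use a variant lacking the cysteine. Before calling a linked assembly native, repurify with free thiols blocked at lysis.

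2. Measure the masses of individual species by native mass spectrometry at 0.15–40 µM and by mass photometry near 100 nM. Both reveal the FabG hexamer that SEC misses. Mass photometry misses species below about 40 kDa, and multi-angle light scattering only averages species that elute together.

3. Vary the concentration and the time after dilution to reveal shifting assemblies, for example by measuring after one minute, after 30 minutes and overnight. Constant proportions alone do not identify a disulfide.

4. If you use small-angle X-ray scattering, fit the whole curve as a mixture that includes assemblies absent from the crystal. For FabG, forward scattering also suggests roughly a tetramer, but the crystal tetramer fits the curve poorly and a mostly hexameric mixture fits well. Such fits can miss a species, as with the NadK dimer.

Report each species with its sequence variant, redox state, buffer and concentration. Even when SEC matches the crystal structure, treat the stoichiometry as provisional until you have measured the masses directly, and favour those masses if they disagree.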